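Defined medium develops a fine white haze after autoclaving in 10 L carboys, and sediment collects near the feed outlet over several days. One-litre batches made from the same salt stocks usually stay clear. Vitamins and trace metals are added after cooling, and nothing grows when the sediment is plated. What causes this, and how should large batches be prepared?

The haze is most likely calcium or magnesium phosphate. A 10 L carboy stays hot much longer than a one-litre bottle, giving these salts more time to precipitate, especially above about pH 6. Replace affected batches, because the solid can also bind trace metals and change which nutrient limits growth.

Autoclave the phosphate and other bulk salts without the magnesium and calcium. Sterilise those as two separate stocks, typically 100-fold for magnesium sulfate and 1,000-fold for calcium chloride, since combining the concentrates precipitates calcium sulfate. Once the carboy reaches room temperature, add each slowly with stirring, followed by the trace metals and vitamins. Put a stir bar in beforehand, and weigh the carboy before and after autoclaving so you can replace evaporated water. Keep the full sterilisation cycle, which this volume needs.

Alternatively, mix the complete medium cold and pump it through a 0.2 µm capsule filter into a sterile carboy. This is often easier for frequent batches.

To confirm the cause, add dilute hydrochloric acid to a little sediment. Phosphates dissolve promptly, whereas a persistent residue suggests silica or debris from the carboy or tubing. If haze forms even without heating, check the pH and water purity, and lower the pH to about 5 to 5.5 if your organism allows.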